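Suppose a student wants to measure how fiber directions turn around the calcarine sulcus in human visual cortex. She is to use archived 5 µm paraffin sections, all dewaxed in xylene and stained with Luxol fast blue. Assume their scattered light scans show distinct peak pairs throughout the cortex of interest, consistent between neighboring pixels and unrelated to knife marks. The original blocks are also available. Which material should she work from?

She should use the archived slides, as follows from how an orientation is obtained.

Fibers scatter light mainly at right angles to their length. As the illumination circles a section, a pixel containing fibers lying in the section plane therefore brightens twice, at angles about 180° apart. If those peaks lie at angles a and b, the fiber orientation is (a + b)/2, taken modulo 180°. The calculation thus requires a pair of peaks that stands above the noise and comes from the tissue.

Preparation can remove that requirement's first ingredient. Some thin human brain sections that give gray matter orientations in paraffin give only white matter orientations when dewaxed in xylene and left unstained. This is why label-free cortical maps call for scanning in wax, at a shorter exposure. Staining returns some of the lost orientations, though it may not return them all.

Her slides are stained, and they show coherent peak pairs across the very region she needs. The formula has its inputs, so she can leave the blocks uncut and compute the angles from the archive.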